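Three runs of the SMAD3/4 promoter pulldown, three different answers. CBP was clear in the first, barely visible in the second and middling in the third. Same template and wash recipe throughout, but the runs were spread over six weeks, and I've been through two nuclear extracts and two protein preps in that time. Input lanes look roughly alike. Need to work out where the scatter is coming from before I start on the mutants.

My first suspect is the extract, since similar CBP inputs don't guarantee similar activity. Next come the SMAD preps, particularly SMAD3 phosphorylation or aggregation, then handling.

1. I'll match each run to its batches and thaw history, then reprobe the eluates for SMAD3/4. Steady SMAD recovery would argue against variable DNA binding.
2. I'll test all four extract and prep combinations in duplicate on one day, with timed washes and no-SMAD controls, measuring CBP per bound SMAD3.
3. If CBP tracks the extract, I'll match salt and protein concentrations. If it tracks the prep, I'll check phosphorylation and gel filtration profiles. Poor duplicates would implicate handling.

If the old batches are gone, I'll compare fresh and refrozen aliquots. The mutants then get one pooled extract in single-use aliquots, with wild type in every run.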